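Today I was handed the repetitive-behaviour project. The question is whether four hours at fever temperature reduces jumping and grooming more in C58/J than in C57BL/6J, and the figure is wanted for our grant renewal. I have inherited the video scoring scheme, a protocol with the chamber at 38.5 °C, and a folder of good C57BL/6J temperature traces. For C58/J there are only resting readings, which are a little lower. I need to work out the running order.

The figure only means something if both strains reach the same body temperature. An overheated mouse might stop jumping because it is unwell, and I would score that as improvement.

Can I keep 38.5 °C? The low resting readings make it tempting, but they do not predict the response to heat. C58/J go above 40 °C there. They hold 39.5 °C in air at roughly 33.5 °C, so even a cautious one-degree reduction would leave me about four degrees too high. Their hyperactivity might explain this, though that is untested. My first job is therefore to find their setting from below.

I will clear the increments and stopping rules with our vet, put transponders in two or three C58/J, and wait at least three days. I will start at 33.5 °C and about 30% humidity, scanning every five minutes until they are steady and at least every twenty afterwards. Only a plateau under target justifies another 0.5–1 °C. If the hottest approaches 40 °C, I turn the chamber down. Any mouse at 40.5 °C or in distress comes out to be cooled.

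I will accept a setting when each trace stays within 39–40 °C for the session. My starting value rests on limited evidence from young adult males, so our chamber needs this check. I must also remember that subcutaneous readings may differ from core or brain temperature.

All mice, including unheated controls, get 0.5 ml of saline at zero, two and four hours. To avoid rebound hypothermia, I will give them twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Filming waits until temperatures return to baseline and the short bout of post-heating grooming ends, since that would contaminate my scores.

Then I can run the main cohorts, matched on body temperature, with both chamber settings in the legend.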